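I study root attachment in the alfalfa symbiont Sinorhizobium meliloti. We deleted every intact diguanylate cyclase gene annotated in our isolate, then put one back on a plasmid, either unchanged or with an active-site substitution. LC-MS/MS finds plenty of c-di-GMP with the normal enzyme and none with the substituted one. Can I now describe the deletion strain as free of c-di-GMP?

First measure the deletion strain and wild type, each carrying empty vector, beside both constructs. Match inducer, antibiotics and growth phase. The empty-vector deletion strain is your baseline, because expressing a dead cyclase can push a nearly wild-type pool below detection.

If a pool remains, inspect cyclase pseudogenes for catalytic domains surviving beyond a premature stop. These may still yield enzyme, so delete candidates and compare with the parent. If nothing is detectable, report that with your detection limit and conditions.

Evidence for both effects is narrow and labs disagree, so let these measurements decide for your isolate.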